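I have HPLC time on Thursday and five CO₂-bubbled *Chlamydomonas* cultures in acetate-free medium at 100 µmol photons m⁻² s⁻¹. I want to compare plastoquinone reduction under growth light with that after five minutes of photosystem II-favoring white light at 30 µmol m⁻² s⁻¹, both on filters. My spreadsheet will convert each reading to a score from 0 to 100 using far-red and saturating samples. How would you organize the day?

Start by running your most reducing light directly against the saturating sample, and let the spreadsheet return scores above 100. Expect both of your treatments to leave around two-thirds of total plastoquinone reduced. Saturation leaves only about half, and blocking plastoquinol oxidation with DBMIB won't close the gap. A score stopping at 100 would conceal that excess.

Since either treatment could be your most reducing, pair each with a reference filter from the same culture, matching handling time. Give the reference 30 seconds of white light at 2,000 µmol m⁻² s⁻¹ and its partner your planned exposure. Do this for all five cultures, and collect your far-red samples too. If a treatment regularly comes out more reduced than its partner, you know the reference is not the top of your range.

For the results, try making the first column F, the plastoquinol share of total plastoquinone. It covers stored as well as photoactive material, but it owes nothing to the references. Fill the next column with 100 × (F − F_far-red)/(F_saturating − F_far-red), and remove any upper cutoff before Thursday.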